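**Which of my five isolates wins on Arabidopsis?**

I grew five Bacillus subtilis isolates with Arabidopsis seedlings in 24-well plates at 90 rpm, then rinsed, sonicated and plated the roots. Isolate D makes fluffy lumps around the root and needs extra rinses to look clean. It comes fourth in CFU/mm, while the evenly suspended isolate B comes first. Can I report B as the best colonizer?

**Best answer:** Not yet. Those lumps may be D's biofilm, and each extra rinse discards cells that sonication can never recover. Start again, dipping all isolates slowly twice, and take pictures of extra roots on either side of that rinse. Also move intact colonized seedlings into new medium, each next to an uninoculated plant, and determine that plant's CFU/mm after two days of shaking. If D visibly sheds a lot yet leads on the new plants, prefer D. This approach rests on derivatives of a single Bacillus strain, so your pictures matter.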